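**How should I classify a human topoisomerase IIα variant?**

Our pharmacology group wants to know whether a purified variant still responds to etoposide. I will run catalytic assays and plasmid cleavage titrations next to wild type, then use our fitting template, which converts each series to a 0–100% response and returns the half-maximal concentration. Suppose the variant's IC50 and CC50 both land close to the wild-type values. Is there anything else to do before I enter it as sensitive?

**Best answer**

Those two numbers come from different reactions. The IC50 comes from watching catalysis slow down. The CC50 comes from watching cleaved DNA accumulate as the drug traps the enzyme, and it marks the dose at which that enzyme reaches half of its own maximum. Neither tells you how much DNA is broken. Your template also stretches every series to the same height, so feeble cleavage can look just like strong cleavage.

This gives the wrong call with a resistant variant of *E. coli* gyrase. Its gepotidacin IC50 and CC50 do not rise, yet its maximal drug-induced cleavage is roughly eightfold lower. The pattern isn't established for human enzymes or etoposide, but your own gels can show whether your variant has it.

1. Titrate both enzymes at the same protein concentration, each with a drug-free lane, and continue until more drug gives no more cleavage.
2. Quantify the cleaved products identically for both. Etoposide produces single- and double-stranded breaks, so record nicked and linear plasmid.
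3. Turn off the 0–100% conversion. This is the change that matters most. Calculate percent cleaved as 100 × cleaved DNA / input DNA.
4. For each enzyme, calculate the net plateau as percent cleaved at saturation minus percent cleaved without drug.
5. Plot both curves on one axis and report the net plateaus beside IC50 and CC50. Remember that a nearly flat curve gives a poorly constrained midpoint.

If the variant's plateau is low, a less active preparation could account for part of the difference. A sensible extra control is to match the enzymes for drug-free catalytic activity and compare net cleavage again at saturating drug. A gap that persists argues against a merely weak batch.

Enter the variant as sensitive if potency and net plateau are both largely intact. If the plateau has collapsed, enter that as evidence of resistance.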